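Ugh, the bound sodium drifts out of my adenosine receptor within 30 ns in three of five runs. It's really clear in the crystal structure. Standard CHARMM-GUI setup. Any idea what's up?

My first suspect is a poorly hydrated pocket at the start. In A2A, sodium is held by Asp52 (2.50), Ser91 (3.39) and three waters, and CHARMM-GUI drops crystal waters unless you select them. The default equilibration restraints also generally leave the ion free. Rebuild with the pocket waters, restrain the ion and its coordinating atoms at about 2 kcal/mol/Å², and taper to zero over 10 to 20 ns.

Next, and quickest to check, is protonation. Asp52 should be charged, but pKa predictors that ignore the ion can suggest otherwise. Look for an HD2 atom on that residue in your topology, and rebuild without the protonation if it's there.

The third possibility is the force field. CHARMM36 includes NBFIX terms that weaken sodium binding to carboxylates, and these were tuned in solution, so they may underbind at a buried site. Try a few runs without that pair correction, but only as a sensitivity test, since removing it tends to cause overbinding.

To tell these apart, plot the distance from sodium to Asp52, the pocket water count and the TM3 to TM6 distance for all five runs. Coordination that is already wrong during equilibration points to setup, while escape from an intact, hydrated site makes the force field more likely. If the helices move first, check any loop you rebuilt after removing a fusion partner and release the backbone restraints more slowly, since active-like conformations collapse the pocket.

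Also align on the receptor and see where the ion ends up. A shift of 2 to 3 Å within the pocket is reasonable at 310 K, even when the density is sharp in a frozen crystal. Repeated escape to bulk within 30 ns is suspicious for the inactive receptor.

I'd then run five fresh 100 ns replicas. If it still leaves and you only need the sodium-bound state, use a flat-bottom restraint to the Asp52 carboxylate carbon, starting around 4 Å, and report it.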